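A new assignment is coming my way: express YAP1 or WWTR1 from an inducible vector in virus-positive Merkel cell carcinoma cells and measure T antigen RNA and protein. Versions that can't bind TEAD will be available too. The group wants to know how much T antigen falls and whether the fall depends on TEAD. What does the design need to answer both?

Those two questions need different controls. It's tempting to let the mutant serve for both, but in MKL-1, YAP1 S94A and WWTR1 F52A raise T antigen transcripts and large T protein. The wild types lower them, the RNA by roughly half. Measuring down from the mutant would add its rise to my answer. Perhaps the mutants join other activating partners, but that's conjecture, and my design is the same either way.

For the size of the fall, I need induced GFP in the same vector. For TEAD dependence, I need to see whether the mutant fails to repress relative to GFP.

I'll use 2 μg/mL doxycycline and biological replicates, run RT-qPCR on day 3, refresh medium and drug that day, and blot large T on day 6. Uninduced cultures will reveal any GFP effect or starting differences. If the lines start apart, I'll take log2(induced/uninduced) and subtract GFP's value.

My first task is to get the GFP line made alongside the others.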